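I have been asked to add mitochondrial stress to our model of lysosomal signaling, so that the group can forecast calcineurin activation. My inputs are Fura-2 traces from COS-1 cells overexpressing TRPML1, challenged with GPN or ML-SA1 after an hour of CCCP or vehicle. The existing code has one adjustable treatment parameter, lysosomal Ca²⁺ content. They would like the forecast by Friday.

Can content alone describe this treatment? If I turn it down, both simulated peaks will fall. Yet CCCP generates ROS that persistently favor TRPML1 opening, so I should expect less GPN signal alongside more ML-SA1 signal, overexpression notwithstanding. A content-only fit could tell the calcineurin module that channel output has dropped when it has risen.

I need release proportional to channel number × open probability × driving force, competing with cytosolic clearance. As arithmetic only, tripling open probability while halving driving force gives 1.5 times the release rate.

First I will subtract baselines and calculate CCCP/vehicle peak ratios for each probe. GPN will loosely constrain content, remembering that it can recruit ER Ca²⁺ and does not measure driving force directly. Then I will fit gating to the ML-SA1 traces, checking that the dose was below saturation. If the ratios move oppositely as expected, I will include a tonic leak during pretreatment.

Those peaks cannot fix resting open probability, so Friday's forecast gets a range. Basal currents from whole-endolysosome recordings would help narrow it.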